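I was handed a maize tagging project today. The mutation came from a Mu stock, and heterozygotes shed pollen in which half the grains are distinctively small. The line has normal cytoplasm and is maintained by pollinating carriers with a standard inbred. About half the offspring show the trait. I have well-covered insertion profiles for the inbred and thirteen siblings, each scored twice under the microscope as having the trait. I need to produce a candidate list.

I will require the insertion in all thirteen siblings and exclude anything present in the inbred.

I would relax that rule for a restorer passed through pollen in S-type male-sterile cytoplasm. There, only restored grains function and mutations at many loci can restore them, so the cross enriches rare new mutants until they make up a noticeable share of the offspring. A plant can then have the right phenotype without the original insertion.

My mutation passes through the ear in normal cytoplasm. An egg with a new small-pollen mutation has no advantage over any other egg, so mimics should remain about as rare as the mutations themselves. Allowing absences would mainly add irrelevant insertions.

An unlinked insertion heterozygous in the mother has a (1/2)^13 chance of reaching every sibling, or roughly one in eight thousand. The survivors should therefore lie mostly around the locus. I will resolve doubtful calls by PCR, use recombinants from a larger family to separate linked sites, and seek an independent allele. A verified absence in a correctly scored plant will count against a candidate.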